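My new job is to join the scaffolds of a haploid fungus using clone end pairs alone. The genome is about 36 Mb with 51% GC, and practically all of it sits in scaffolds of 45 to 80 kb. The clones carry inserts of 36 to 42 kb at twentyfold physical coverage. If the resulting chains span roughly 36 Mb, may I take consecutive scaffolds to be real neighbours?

Scaffolds of a few tens of kilobases, joined by large clones, make me think of leapfrogging. Links that hop over intervening pieces can build several chains through one region, inflating its length and separating neighbours. With 150 kb BACs I'd want to establish local order first, perhaps from a related strain's assembly.

To hop over a scaffold, though, an insert has to contain all of it, with sequence to spare on both sides. My longest insert is 42 kb and the scaffolds start at 45 kb, so none of them can be skipped.

So yes, I could read well-supported joins as joins between neighbours, with the span as a useful overall check. I'll run the pairs as planned, with the ordinary minimum of two agreeing clones per join.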